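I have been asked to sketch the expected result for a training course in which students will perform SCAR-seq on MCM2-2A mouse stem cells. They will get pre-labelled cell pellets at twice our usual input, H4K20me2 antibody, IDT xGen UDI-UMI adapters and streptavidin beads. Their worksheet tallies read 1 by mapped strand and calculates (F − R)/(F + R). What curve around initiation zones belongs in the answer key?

Low yield is the usual fear with beginners, but doubling the input leaves reasonable room for losses. What gives me pause is that I am predicting a graph from biology alone, when a recording convention stands between the two. A sequence can be reported as itself or as its complement. Any score built on the difference between strands turns over if I guess wrongly which one I am getting.

The biology is secure: parental histones strongly favour the leading strand in these cells. From standard Y-adapter geometry I would draw a trough on the left and a peak on the right. But if the libraries report the complement, every successful student will get the reverse. They would either think they had mixed up their samples or learn that MCM2-2A sends old histones to the lagging strand.

The xGen UDI-UMI adapters are reported to behave that way in SCAR-seq, with nascent forward fragments counted in R. I cannot derive this, and the brief report gives no mechanism. Still, with the worksheet as written, I should expect a peak on the left and a trough on the right.

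I will change the worksheet to (R − F)/(R + F), keep that as the only sign correction, and draw the key negative on the left and positive on the right. Since these cells are themselves a control of known bias, I will run one pellet with the course adapters and worksheet, and let its curve decide the formula before anything is printed.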